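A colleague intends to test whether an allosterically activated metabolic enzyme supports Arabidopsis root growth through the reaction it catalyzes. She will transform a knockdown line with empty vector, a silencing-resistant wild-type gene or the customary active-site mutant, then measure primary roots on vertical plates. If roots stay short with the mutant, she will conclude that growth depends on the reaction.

She should keep those constructs and add one disabled another way, preferably by changing a single activator contact. One failed mutant may mislead, because apparently inactive versions of a protein can behave differently. In human RNase L, the active-site mutant R667A fails to restore suppression of cell migration, while the activator-contact mutant Y312A restores it.

She should measure protein abundance and enzyme activity in the roots themselves. A failing mutant counts only if it is expressed about as well as wild type, and a rescuing mutant that retains activity needs replacing. She should also delete the catalytic domain, leaving any interaction domain whole, and test that fragment in a null line.

Is this sure to uncover a noncatalytic role if there is one? No. The idea comes from one mutant of a human enzyme, which might itself retain some activity, and a fragment can fail for unrelated reasons.

She should run the wider panel anyway. If the fragment and a mutant with undetectable activity both restore growth, she can rule catalysis unnecessary. If all the inactive mutants fail, she should retain her explanation as plausible but unproven.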